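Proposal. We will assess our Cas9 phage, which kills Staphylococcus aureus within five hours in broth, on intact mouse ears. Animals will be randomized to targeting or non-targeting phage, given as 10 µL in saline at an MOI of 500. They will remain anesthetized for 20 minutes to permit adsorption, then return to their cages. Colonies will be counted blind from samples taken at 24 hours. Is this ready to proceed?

Review. The controls are sound, but the schedule treats attachment as the end of the job. When cells have to turn delivered genes into a product, an interruption after uptake can cancel the effect. These bacteria need hours, and the saline will dry in about 15 minutes, before the mice even wake. Under those conditions an MOI of 500 can yield no detectable killing, probably because Cas9 and guide expression require hydration. You risk shelving an effective phage.

Please change the vehicle first. Blend each dose into about 40 µL of sterile, antimicrobial-free hydrogel shown to be compatible with the phage and strain, and leave the layer wet. Treat the non-targeting group identically and add a gel-only group. Confirm in a pilot that the ears stay moist for five hours. If grooming or evaporation prevents that, fit a non-absorbent cover in every group and include its bacteria in the harvest.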